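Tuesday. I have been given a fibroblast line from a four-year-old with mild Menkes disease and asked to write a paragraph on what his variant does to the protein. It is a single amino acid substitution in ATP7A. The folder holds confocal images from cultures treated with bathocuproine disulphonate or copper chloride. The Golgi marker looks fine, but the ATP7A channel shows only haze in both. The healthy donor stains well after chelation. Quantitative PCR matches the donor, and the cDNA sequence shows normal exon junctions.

My first impulse is to write "misfolded and degraded", but what do these pictures measure? They show whether enough ATP7A sits in one place to rise above background. Normally that place is the trans-Golgi network. If his protein cannot stay there or return there, I could get this haze with none of it missing. Since his RNA is sound, my working interpretation is that the protein is present but dispersed.

I need a measure of amount that ignores position. I will thaw his cells, the donor's and an ATP7A-deleted line, and load equal total protein on one Western blot. The deleted line will tell me which band is specific.

If his band matches the donor's, my paragraph will say "fails to concentrate in the trans-Golgi network", without naming a destination I have not tested. If it is clearly reduced, instability becomes plausible, and I will look for more protein after growth at 30 °C than at 37 °C.

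His mild course would fit dispersal, but that association is too thinly supported to settle anything. The paragraph waits for the blot.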